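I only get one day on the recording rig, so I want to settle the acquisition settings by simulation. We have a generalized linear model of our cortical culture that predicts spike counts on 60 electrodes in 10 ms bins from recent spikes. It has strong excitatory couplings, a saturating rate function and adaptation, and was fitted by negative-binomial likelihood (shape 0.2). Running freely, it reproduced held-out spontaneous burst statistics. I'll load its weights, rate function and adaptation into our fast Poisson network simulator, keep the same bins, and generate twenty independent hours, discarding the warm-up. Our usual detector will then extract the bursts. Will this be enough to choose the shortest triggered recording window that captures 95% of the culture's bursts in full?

Twenty simulated hours should be plenty as far as sampling goes. Even one burst a minute would give 1,200 bursts, with about sixty beyond the 95th percentile, fixing coverage to within roughly a percentage point or so. Discarding the warm-up removes dependence on the starting state, and keeping 10 ms bins preserves the timing of the couplings and adaptation. Our usual detector affects where bursts begin and end, but it applies the same definition we will use on the culture.

The simulator does more than speed things up, though, because it also changes how counts are drawn. Under the usual convention, a negative binomial with shape 0.2 has a variance equal to the mean plus five times the mean squared, whereas Poisson variance equals the mean. At an expected count of one, the variance falls from six to one, and the chance of an empty bin falls from about 70% to 37%.

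In a recurrent network, that difference does not simply average out, since each count feeds into later rates. Occasional large counts can ignite bursts through the strong excitatory couplings, and runs of empty bins can help extinguish them. With steadier Poisson input, bursts might start rarely, or persist near saturation until adaptation ends them. Pooling sixty electrodes smooths some noise, but the weights were fitted with the larger fluctuations present. Saturation also prevents obvious runaway, so the output could look plausible while having the wrong durations.

The match to held-out bursts therefore belongs to the model with its negative-binomial noise. More Poisson hours would only give a more precise percentile for a different process.

As planned, this is unlikely to be enough. We can be fairly sure the dynamics will change, although the window could come out too long or too short. We should restore negative-binomial sampling by multiplying each electrode's rate in each bin by an independent gamma variable with shape 0.2 and mean one, then confirm that the long bursts match the held-out recordings before setting the window.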